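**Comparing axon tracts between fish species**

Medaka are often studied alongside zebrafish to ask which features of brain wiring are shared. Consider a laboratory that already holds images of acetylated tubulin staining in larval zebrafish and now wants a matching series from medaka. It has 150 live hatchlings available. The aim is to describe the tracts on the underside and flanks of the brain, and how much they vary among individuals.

These surfaces are screened by the eyes, jaw and gills. Uncovering them by hand after paraformaldehyde fixation takes roughly five minutes per fish, or more than twelve hours for this series. In zebrafish, the labor can be avoided by fixing in trichloroacetic acid (TCA) and digesting with collagenase, after which the bodies disintegrate around intact brains. TCA precipitates proteins without cross-linking them, which probably keeps connective tissue digestible. The choice must therefore precede fixation.

Support for the method is qualitative and comes from zebrafish, so take a small group of medaka through it first.

1. Anesthetize the hatchlings. Fix them for several hours at room temperature, or overnight at 4°C, in 2% TCA in PBST, which is phosphate-buffered saline (PBS) containing 1% Triton X-100.
2. Remove the fixative with several changes of PBST.
3. Rock separate portions in 1 mg/mL collagenase in PBS for 10, 15 and 20 minutes. Begin at room temperature, as the best temperature and enzyme type are unsettled.
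4. End digestion with repeated PBST washes, doing so early if the bodies start to separate.
5. Swirl gently in a Petri dish of PBST and gather any freed brains, which may trail the spinal cord.
6. Block for one hour in PBST containing 5% normal goat serum and 2% bovine serum albumin.
7. Apply anti-acetylated tubulin at 1:1,000, wash, and apply secondary antibody at 1:500. Each incubation runs overnight at 4°C.
8. Rinse and mount in PBS in a well of layered electrical tape, deep enough for the coverslip to roll the brain.

Scale up only if a digestion time gives a useful proportion of whole brains with unbroken fluorescent tracts. Fragmented brains call for a shorter digestion. If medaka do not separate cleanly, or the project needs bright-field anatomy, native fluorescence or an antigen that TCA preserves poorly, use paraformaldehyde and dissect.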